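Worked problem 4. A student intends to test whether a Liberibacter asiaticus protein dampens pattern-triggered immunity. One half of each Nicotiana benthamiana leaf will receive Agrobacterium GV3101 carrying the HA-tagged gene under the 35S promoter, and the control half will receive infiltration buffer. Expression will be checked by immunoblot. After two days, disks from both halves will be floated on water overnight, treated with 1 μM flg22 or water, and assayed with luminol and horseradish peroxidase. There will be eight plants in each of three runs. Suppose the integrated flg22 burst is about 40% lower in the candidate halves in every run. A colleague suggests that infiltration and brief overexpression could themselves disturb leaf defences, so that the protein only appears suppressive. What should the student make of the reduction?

The luminol disk assay was developed on otherwise untreated leaf tissue, and it relies on the compared disks having the same physiological history before flg22 arrives. These disks do not. One half has spent two days with live Agrobacterium, undergoing T-DNA transfer and making a foreign protein, while the other has received only buffer.

Injury from infiltration is a minor concern, since both halves share it and the overnight float lets the cutting response subside. The bacteria are a much larger one. N. benthamiana perceives Agrobacterium patterns such as cold shock protein, and GV3101 can also alter cytokinin status and chloroplast physiology. Such exposure can prime or dampen a later burst, depending on inoculum, timing and plant age. It would only need to lower the response to 60% of normal to explain the whole result, which is quite plausible. Floating does not remove bacteria from the apoplast or reset the tissue.

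The existing checks cannot separate these explanations. Water-treated disks measure background, the immunoblot shows that the protein is present, and every run repeats the same bacterial difference.

The colleague's concern therefore holds: the reduction belongs to the whole agroinfiltration treatment and cannot yet be assigned to the protein. The student should repeat the experiment with the control half receiving GV3101 at the same density, expressing an unrelated protein such as HA-tagged GFP from the same vector, and ideally include a known suppressor such as AvrPto. Only a reduction that persists against that matched control would support suppression of the flg22 burst.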